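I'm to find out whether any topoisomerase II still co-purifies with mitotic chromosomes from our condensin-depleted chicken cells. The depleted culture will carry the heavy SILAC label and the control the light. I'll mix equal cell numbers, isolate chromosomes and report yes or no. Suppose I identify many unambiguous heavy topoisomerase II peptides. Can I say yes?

There's a purification between mixing and measuring, and cleanups can take more from one sample than another, as rinsing soil minerals removes varying amounts of carbon. I should expect roughly half the normal recovery of depleted chromosomes, probably because they're fragile. For amounts per chromosome, that would call for separate isolations, DNA matching and then histone H4 normalisation.

But my question is only about presence. Losing chromosomes can weaken the heavy signal, but it can't create heavy peptides, and those must come from the depleted culture.

That result would support a yes. I'll mix the cells as planned, run one shared isolation, and report whether heavy topoisomerase II is detected.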